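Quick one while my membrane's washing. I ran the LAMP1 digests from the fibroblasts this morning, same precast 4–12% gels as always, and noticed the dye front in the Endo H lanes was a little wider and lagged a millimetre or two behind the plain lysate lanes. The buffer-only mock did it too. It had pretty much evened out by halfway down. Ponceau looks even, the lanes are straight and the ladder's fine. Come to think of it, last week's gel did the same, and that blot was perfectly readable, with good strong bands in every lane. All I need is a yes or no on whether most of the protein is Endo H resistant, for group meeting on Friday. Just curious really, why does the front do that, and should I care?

No, you needn't care. It's almost certainly the salt and detergent in the digest buffers, and your mock doing the same thing shows that it isn't the enzyme.

The dye rides at a sharp boundary between fast and slow ions. Extra salt makes the sample more conductive, which weakens the local electric field, so the front stacks less tightly, lags and spreads a little. Extra SDS from the denaturing step runs near the front and can broaden it too. As those small ions move on and running buffer replaces them, the lanes even out, just as you saw.

With straight lanes and an even Ponceau, carry on as planned. For Friday, compare the digest with the mock. If most of the LAMP1 stays as a broad band at around 100 to 120 kDa, your answer is yes, mostly resistant. A modest downward shift still counts, because mature LAMP1 can retain a few sensitive glycans, whereas fully sensitive protein drops to around 40 to 45 kDa. Take a short exposure as well, since saturating those strong bands would make a minor sensitive fraction look bigger than it is.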